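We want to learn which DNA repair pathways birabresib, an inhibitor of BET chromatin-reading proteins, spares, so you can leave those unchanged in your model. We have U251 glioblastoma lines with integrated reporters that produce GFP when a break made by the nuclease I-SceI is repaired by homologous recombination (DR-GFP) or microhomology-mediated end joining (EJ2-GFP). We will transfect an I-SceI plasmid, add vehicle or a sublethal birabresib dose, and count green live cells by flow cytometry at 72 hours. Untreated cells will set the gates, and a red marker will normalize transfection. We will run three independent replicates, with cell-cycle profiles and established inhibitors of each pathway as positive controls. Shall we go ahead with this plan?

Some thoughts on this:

Your design covers transfection differences and cell-cycle shifts, and it shows that each reporter can register inhibition. What it never measures is how many cells turn green under birabresib alone. That matters because you will expose a chromosomal reporter to a chromatin drug for three days, then interpret no change as no effect. Any extra background would be counted as repair and could fill in a real deficit in all three replicates.

Nothing in the set-up tells us whether such background appears. Limited experimental evidence supplies that part: this drug can raise GFP in EJ2 cells that have no I-SceI, enough to make inhibited end joining look intact. Why it does so is unknown, and it may not extend to other lines.

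Please run the experiment with matched drug and vehicle wells lacking I-SceI for each reporter, and read those first. Should the drug raise their signal appreciably, switch to non-replicating reporter plasmids, comparing pre-cut with intact versions under each treatment. Without those wells, I would not trust a spared pathway enough to model it.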